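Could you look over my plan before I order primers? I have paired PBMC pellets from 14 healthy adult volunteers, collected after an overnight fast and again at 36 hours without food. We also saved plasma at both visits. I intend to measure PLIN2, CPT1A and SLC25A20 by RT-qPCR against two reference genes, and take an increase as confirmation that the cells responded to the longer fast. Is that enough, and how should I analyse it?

Your panel fits. These PPARα targets mislead in PBMCs from mice fasted for 24 hours, where Cpt1a and Slc25a20 show no clear rise and Plin2 falls. There, you would look for decreases in Srebf1, Insig1 and Scd1. Your cells come from people, in whom the fatty acids released by a 36-hour fast are expected to raise all three of your genes, so go ahead.

1. Extract both pellets from each volunteer in the same batch. Check RNA quality and reverse transcribe equal amounts.

2. Try a few pairs first. The evidence is limited and findings vary among laboratories, so check the direction and size of the change in your own material. Confirm that the assays amplify efficiently and that both reference genes hold steady between visits.

3. Run the remaining samples with technical replicates, keeping each person's pair on one plate. Include no-template and no-reverse-transcriptase controls.

4. Calculate ΔCt as target Ct minus the mean of the two reference Cts. For each volunteer, subtract the overnight ΔCt from the 36-hour ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt).

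5. Assess the group using the paired ΔCt values, and report each gene's fold change with a confidence interval. Expect values above one for all three, without requiring every person to show every increase.

6. Verify the fast in your plasma. Glucose and insulin should be lower at 36 hours, and β-hydroxybutyrate should be higher.

7. If the plasma changes and the panel rises, accept the response as confirmed. If neither changes, ask about adherence to the fast. If only the plasma changes, examine the baseline samples, assay performance and cell composition.

When you write this up, describe it as a response of the PBMC population. Bulk RNA cannot distinguish regulation within cells from a shift in the mix of cells.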